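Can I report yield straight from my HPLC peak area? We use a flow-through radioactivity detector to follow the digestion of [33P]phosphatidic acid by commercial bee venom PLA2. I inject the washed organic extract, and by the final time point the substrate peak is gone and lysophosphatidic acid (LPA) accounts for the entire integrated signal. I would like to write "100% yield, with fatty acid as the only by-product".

That trace supports neither claim. The enzyme may contain phosphatase activity that converts LPA into monoglyceride, which your detector misses, while the liberated 33P is washed away. Evidence for this is only qualitative, so test your batch. Chromatograph the aqueous phases to distinguish phosphate from LPA, subtract the phosphate counts of a no-enzyme control, and divide by input counts to get the fraction dephosphorylated. Check for monoglyceride against a standard on primuline-stained TLC (hexane/diethyl ether/acetic acid, 60:40:1). Report yield as total recovered LPA counts over input counts, corrected for decay.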